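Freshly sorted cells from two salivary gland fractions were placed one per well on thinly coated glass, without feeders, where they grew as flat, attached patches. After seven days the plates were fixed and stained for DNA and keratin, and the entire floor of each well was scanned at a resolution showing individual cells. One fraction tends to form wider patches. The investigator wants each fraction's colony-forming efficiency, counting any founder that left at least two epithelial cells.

Counts like these arise from two successive events. A founder produces a clone with probability p, and the observer detects that clone with probability d. Among N seeded wells, the expected number scored positive is therefore N × p × d. The ratio of expected frequencies for two fractions is (p₁/p₂) × (d₁/d₂).

When organoids are spotted by eye in a gel, d falls with clone size. The factor d₁/d₂ can then create an apparent difference even though p₁ equals p₂, and one must replate all wells, blank-looking ones included, to find the productive clones.

In this experiment, the cells lie in one plane and each is resolved across the whole well. Narrow patches are found as reliably as wide ones, so d is effectively one for both fractions.

The usual estimate follows. With k positive wells, estimate p as k/N and attach a binomial confidence interval for each preparation. Compare the fractions across independent preparations, and give cells per colony separately. The result describes colony formation under these culture conditions, and no secondary assay is needed to obtain it.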